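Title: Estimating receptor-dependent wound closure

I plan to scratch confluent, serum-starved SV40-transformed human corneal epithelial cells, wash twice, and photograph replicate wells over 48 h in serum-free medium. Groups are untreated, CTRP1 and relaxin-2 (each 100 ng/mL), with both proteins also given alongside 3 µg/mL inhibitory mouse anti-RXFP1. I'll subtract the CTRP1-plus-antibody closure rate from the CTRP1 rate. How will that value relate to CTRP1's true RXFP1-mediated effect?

Your subtraction captures everything the antibody changes in the presence of CTRP1. It equals the RXFP1-mediated effect if the antibody blocks that effect fully and leaves baseline closure alone, so those are the two assumptions to weigh.

If the antibody slowed closure by itself, you would credit that slowing to CTRP1, and you have no antibody-only group to measure it directly. To matter, the slowing would have to be a fair fraction of CTRP1's gain over untreated cells. At 3 µg/mL, roughly 20 nM, IgG is usually well tolerated, and serum-free medium supplies no added complement. Any azide would be diluted a few hundredfold from a typical stock, although a preservative-free preparation is preferable over 48 hours. Blocking autocrine RXFP1 signalling is also possible, but the washes remove accumulated ligand, and nothing here suggests that baseline closure depends much on this receptor. You also have a partial check, because substantial baseline suppression would tend to push the antibody-treated groups below the untreated rate.

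Incomplete blockade would bias the value the other way, since any remaining RXFP1 signalling is subtracted out. Your relaxin-2 pair is useful here. If the antibody brings relaxin-stimulated closure back to about baseline, it is probably working well at this dose, although CTRP1 need not bind the receptor in exactly the same way.

I would expect your value to be a reasonable estimate of CTRP1's RXFP1-mediated effect on closure, erring low if the block is partial. Calculate the rates over the same interval, before any wounds close, and remember that closure includes both migration and proliferation. If either antibody group falls clearly below untreated, add antibody-only and isotype wells and subtract the antibody's baseline effect before interpreting the difference.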